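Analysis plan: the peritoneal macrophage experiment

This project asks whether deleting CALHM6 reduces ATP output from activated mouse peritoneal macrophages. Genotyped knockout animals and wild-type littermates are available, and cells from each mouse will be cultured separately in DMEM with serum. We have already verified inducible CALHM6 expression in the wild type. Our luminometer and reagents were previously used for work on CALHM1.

Rationale. The calcium-withdrawal assay for CALHM1 will not be carried over. It misses CALHM6 even when expression is high, probably because the protein must first move from the cell interior to the plasma membrane.

Collection. We will seed 150,000 resting cells per well in 48-well plates, retaining DMEM's normal calcium. At time zero, every well will receive 1 mM ARL 67156 to restrain ATP hydrolysis, and stimulated wells will also receive 50 µg/ml poly(I:C) and 100 ng/ml LPS. ATP will build up in that same medium for three hours at 37°C before luciferase measurement against medium-matched standards.

Calculation. After averaging wells within each mouse, we will calculate dependent release as (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout).

Quality control. Because the difference may be only on the order of ten nanomolar, we will check lysis by LDH and test whether spiked ATP survives three hours in our serum-containing medium.

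Interpretation. The conditions have limited support and are not known optima. A positive result will show dependence on CALHM6 without establishing that ATP passes through its pore.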